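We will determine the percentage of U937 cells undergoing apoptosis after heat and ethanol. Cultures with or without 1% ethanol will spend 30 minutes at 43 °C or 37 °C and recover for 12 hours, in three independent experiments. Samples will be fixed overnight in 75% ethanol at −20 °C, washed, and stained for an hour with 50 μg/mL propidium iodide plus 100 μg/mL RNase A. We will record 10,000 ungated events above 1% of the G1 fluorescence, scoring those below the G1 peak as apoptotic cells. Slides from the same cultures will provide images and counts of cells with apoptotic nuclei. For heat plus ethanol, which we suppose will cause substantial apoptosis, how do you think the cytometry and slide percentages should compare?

The critical detail is the threshold of just 1% of G1 fluorescence, with no gating. It admits particles containing only a sliver of a genome. Apoptotic U937 cells readily break into DNA-containing bodies, so one dying cell can supply several sub-G1 events, whereas a healthy cell supplies one. On a slide, a fragmented nucleus is scored once.

With substantial apoptosis, this matters. As an illustration, if 30 of 100 cells die and each yields four recorded fragments, cytometry reports 120 of 190 events, or 63%, against 30% by microscopy. Loss of fragments during washing, and apoptotic G2 cells that remain above the cutoff, push the other way, but cannot be relied on to compensate. The controls contain few fragments and will not correct the bias.

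I would expect the cytometry percentage to exceed the slide percentage, possibly by a wide margin. Exclude debris, raise the threshold to roughly 10–20% of G1, and report the result as sub-G1 events. Use the slide counts to estimate the percentage of apoptotic cells.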